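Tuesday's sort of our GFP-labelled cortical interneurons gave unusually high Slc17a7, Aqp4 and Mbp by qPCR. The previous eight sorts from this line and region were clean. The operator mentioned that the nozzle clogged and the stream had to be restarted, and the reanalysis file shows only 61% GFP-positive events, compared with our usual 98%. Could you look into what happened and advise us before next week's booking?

The clog is very likely responsible. A restart can shift the droplet breakoff, and unless the drop delay is recalibrated, the sorter deflects the wrong drops. Your 61% purity, with excitatory neuron, astrocyte and oligodendrocyte markers all raised, fits indiscriminate carryover. A residual blockage spraying waste into the tube, or the tube staying in place during the restart, would do the same.

I can't confirm which without the run records, so ask the operator whether the delay was rechecked and the tube changed. Also plot GFP and scatter against time. Persistently unstable signals after the restart suggest a partial blockage, while stable ones favour the delay or a one-off splash. Set Tuesday's sample aside for expression work, except for any tube removed before the clog.

Next week, filter through a 35 to 40 µm mesh immediately before loading, include DNase during dissociation, and use a clean 100 µm nozzle at about 20 psi in purity mode. Agree that any clog means removing the tube, clearing the nozzle, recalibrating the delay with beads and checking a small test sort for at least 95% purity. Collect in several tubes so that one clog can't spoil everything.

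If clogs recur, add a myelin removal step or move to a 130 µm nozzle. After eight clean sorts, I would leave your gates and qPCR as they are.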